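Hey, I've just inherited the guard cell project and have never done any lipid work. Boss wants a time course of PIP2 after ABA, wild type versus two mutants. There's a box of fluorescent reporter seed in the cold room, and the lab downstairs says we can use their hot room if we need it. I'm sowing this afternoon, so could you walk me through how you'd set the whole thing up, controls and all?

I'd take up the hot room offer and measure the time course by 32P labelling and thin-layer chromatography (TLC). It works directly in your mutants, whereas the reporter probably needs crossing in, and resting plant PIP2 is so low that sensors can miss small changes.

Assuming Arabidopsis, sow about 30 plants per genotype today, including each mutant's parental wild type, and repeat weekly for three independent batches. Stratify for three days at 4°C, then grow for four to five weeks at 22°C in randomised trays. Water evenly, since drought raises ABA. Meanwhile, arrange radiation training, check for a phosphorimager, and practise peeling and extraction.

Use abaxial epidermal peels, because whole leaves mostly report mesophyll, and check with fluorescein diacetate that the surviving cells are mainly guard cells. Float them in 200 µl of phosphate-free MES/KCl buffer, around pH 6, with 5 to 10 µCi of 32P-orthophosphate for about three hours in the light. Add ABA to 10 µM and stop at 0, 2, 5, 15, 30 and 60 minutes with perchloric acid to 5%, staggering additions so that labelling times match. Extract with acidified chloroform/methanol, as neutral solvent recovers PIP2 poorly, and run on oxalate-treated silica plates in an alkaline solvent. Express PIP2 as a fraction of total labelled phospholipid, and quantify PIP and phosphatidic acid too.

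Run triplicates with matched solvent controls at each time. Include 250 mM NaCl for 15 minutes as a positive control, a PIP2 standard, and unlabelled peels to confirm that ABA closes wild-type stomata. Pilot wild type alone first, and pool more peels if the spot is faint. Labelling reflects turnover as well as amount, so keep that in mind when comparing mutants.

Sow some reporter seed today too, checking that it binds PIP2 and glows in guard cells, and cross it to both mutants. Imaging will add location in a few months, and is your fallback if peels give too little signal. If the reporter is PH-PLC, it can miss even large rises in roots and may do so in guard cells, so treat a flat ABA response as inconclusive unless labelling agrees.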